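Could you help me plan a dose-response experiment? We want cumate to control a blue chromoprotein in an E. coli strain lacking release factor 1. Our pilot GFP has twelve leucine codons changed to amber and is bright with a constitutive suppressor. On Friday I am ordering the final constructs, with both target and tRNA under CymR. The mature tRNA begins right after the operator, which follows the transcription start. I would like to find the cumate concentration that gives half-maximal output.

Change Friday's order first, or you may have no curve to fit. Your suppressor would begin with a stretch of operator RNA, which can leave it inactive at every dose. It is unsafe to expect RNase P to treat that stretch like a natural leader.

1. Retain the operator and add a hammerhead ribozyme between it and the tRNA. Position the cut immediately before the first mature nucleotide, with no linker or restriction scar. Design the ribozyme's 5′ arm to pair with the tRNA's first several bases, and close the cassette with a processable trailer and a terminator.
2. Order your original design and a catalytically inactive ribozyme version too. Test all three at zero and full cumate beside your constitutive suppressor. Support for this remedy is still slim, and recovery with only the active ribozyme would show that cleavage matters in your system. A native leader has yet to be tested as a substitute.
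3. Compare your reporter with stop-free GFP. Without release factor 1, expect twelve ambers to preserve most output but reduce leak only a fewfold.
4. Once induction works, titrate cumate, fit fluorescence per OD to find the midpoint, and confirm it with the chromoprotein.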